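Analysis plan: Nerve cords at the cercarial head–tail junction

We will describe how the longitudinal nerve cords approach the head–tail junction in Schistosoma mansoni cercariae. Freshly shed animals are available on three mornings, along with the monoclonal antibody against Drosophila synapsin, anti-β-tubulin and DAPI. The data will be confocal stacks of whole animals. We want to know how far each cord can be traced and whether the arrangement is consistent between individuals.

Only animals prepared without protease will enter the anatomical analysis. Proteinase K is the obvious way through the tegument, but it compromises synapsin staining and often eliminates tubulin signal in nerves. A cord that had lost its epitopes could be wrongly scored as ending early.

Specimens will receive 2 hours in 4% formaldehyde, a rinse, and 20 minutes in 1% SDS in PBS at room temperature. After rinsing and blocking, primary and secondary antibodies will each be applied overnight at 4 °C, with over 2 hours of washing between them.

A stack will qualify for tracing if it shows the cephalic neuropil, head cords and commissures, and both tail cords. Flame cell brightness will not count, since it can persist when neural labeling is gone. Dim batches will be repeated with tyramide amplification and no digestion. We will record each cord's last visible position relative to the junction.

Support for this preparation is qualitative, so we will inspect one digested aliquot separately, structure by structure, as a technical check.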